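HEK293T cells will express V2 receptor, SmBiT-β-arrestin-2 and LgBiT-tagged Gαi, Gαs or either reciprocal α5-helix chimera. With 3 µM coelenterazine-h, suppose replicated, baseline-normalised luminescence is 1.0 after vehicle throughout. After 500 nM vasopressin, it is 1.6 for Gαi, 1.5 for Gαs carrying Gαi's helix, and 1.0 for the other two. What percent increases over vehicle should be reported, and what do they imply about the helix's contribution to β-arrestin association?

With vehicle at 1.0, I subtract one from each value and multiply by a hundred, so 1.6 becomes 60% and 1.5 becomes 50%. The response follows the Gαi helix in both directions.

My first worry is that a chimera could be misfolded. That cannot readily explain Gαs carrying the Gαi helix, which gains an agonist-dependent response its parent lacks. It could explain the silent reciprocal chimera, but the defect would have to abolish the response entirely, and C-terminal swaps between Gα subunits are generally well tolerated. Its raw baseline and an expression check would help confirm this, and the gain of function stands regardless.

I also wonder whether β-arrestin arriving at the membrane simply collides with any nearby LgBiT. If that dominated, I would expect some rise with all four constructs, yet two stay flat. The helix does govern receptor coupling, though, so it could act by changing how Gα engages V2 receptor or where it goes afterwards. That limits what I can say about the contact surface without removing the helix's role.

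I would report increases over vehicle of 60% for Gαi, 50% for Gαs with the Gαi helix, and 0% for both Gαs and Gαi with the Gαs helix. The Gαi α5 helix is sufficient to confer most of the vasopressin-induced association signal on Gαs, and appears necessary for it in Gαi. It is therefore a major determinant of selectivity in this assay, although this does not show that it binds β-arrestin directly.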